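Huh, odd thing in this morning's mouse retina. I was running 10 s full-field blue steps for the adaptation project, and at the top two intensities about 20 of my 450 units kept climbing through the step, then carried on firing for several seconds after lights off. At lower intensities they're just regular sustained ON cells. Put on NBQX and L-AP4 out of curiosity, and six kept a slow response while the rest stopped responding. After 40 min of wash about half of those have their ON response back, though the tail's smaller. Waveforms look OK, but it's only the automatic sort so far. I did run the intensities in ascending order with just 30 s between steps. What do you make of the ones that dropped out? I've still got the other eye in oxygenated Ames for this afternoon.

My best guess is that many are weakly photosensitive ipRGCs, such as M4 (sustained ON alpha) cells. Their melanopsin current can add a ramp and tail to synaptic drive, yet fail to reach spike threshold once that drive is blocked. The six survivors are probably mostly M1 cells, with stronger intrinsic responses. The alternative is ordinary ON cells inheriting slow rod recovery after bright steps, and your ascending series with short gaps confounds intensity with adaptation. Partial washout doesn't distinguish these, since NBQX clears slowly and repeated light can shrink the tail.

Before using the other eye, check the dropouts' raw traces under blockers, because the sorter may have lost or reassigned shrinking spikes.

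This afternoon, dark adapt for 45 minutes, then give the top two intensities five minutes apart, with a dim step before and after. If the ramps and tails vanish, suspect stimulus history. Otherwise, if you have calibrated multicolor LEDs, interleave cone-matched, rod-saturating steps of high and low melanopsin excitation (ten each, 10 s, 80 s apart). Extra late firing to the high step, without a matching onset difference, suggests melanopsin. Then add the blockers plus 50 µM D-AP5 and try 60 s steps, brighter if possible. For cells that stay silent, raise potassium to about 6 to 8 mM to bring them nearer threshold.

Count cells passing either test as putative ipRGCs, since the tests can find largely different cells. The spectral test may not hold in every preparation, so check it later against a melanopsin knockout. A slow response returning under blockade would be good evidence for melanopsin. Continued silence leaves it open, and patching large ON alpha somata under blockers would be the next test.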